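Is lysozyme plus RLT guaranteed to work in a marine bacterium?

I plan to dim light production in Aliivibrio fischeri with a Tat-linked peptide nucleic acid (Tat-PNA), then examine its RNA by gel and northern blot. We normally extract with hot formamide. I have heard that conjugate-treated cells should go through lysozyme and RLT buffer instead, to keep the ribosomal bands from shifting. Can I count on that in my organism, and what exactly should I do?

It is the right default, but it is not guaranteed. In dilute Salmonella treated with 10 μM Tat-PNA, hot formamide shifts the 23S and 16S bands despite column cleanup, while lysozyme followed by RLT gives normal bands. Whether either outcome carries over to your species is unsettled, so make your first preparation a comparison.

Above all, include cells treated with the intact conjugate at your working dose. Hot formamide performs well on untreated Salmonella, and neither water nor free Tat brings out the shift. Targeting and scrambled conjugates both do. A history of good gels from untreated cultures therefore does not answer your question.

Divide a treated culture and an untreated culture in two. Put half of each through your usual extraction, and use this procedure for the other halves:

1. Allow 4–5 × 10^6 cfu per preparation, treated at 10^6 cfu/ml for 15 minutes.
2. Stabilize with RNAprotect Bacteria for 10 minutes at room temperature.
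3. Spin for 20 minutes at 21,100 × g and 4°C.
4. Take up the pellet in TE, pH 8.0, containing 0.5 mg/ml lysozyme. Leave it for 5 minutes at room temperature, giving it three 5-second vortexes.
5. Follow with 3.5 volumes of RLT, then ethanol to 60%. Keep both the lysozyme and the RLT, because it is the combination that is known to work.
6. Purify on miRNeasy columns.

Load 60–100 ng of all four RNAs on one 6% polyacrylamide gel with 7 M urea in 1× TBE, and stain with SYBR Gold. Cover each conjugate you will use, with water, free Tat and scrambled controls alongside.

You can keep hot formamide if all the ribosomal bands align. If your bacterium behaves like Salmonella, expect only the conjugate-treated formamide samples to shift, and then prepare all the RNA for your luminescence blots with lysozyme and RLT.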